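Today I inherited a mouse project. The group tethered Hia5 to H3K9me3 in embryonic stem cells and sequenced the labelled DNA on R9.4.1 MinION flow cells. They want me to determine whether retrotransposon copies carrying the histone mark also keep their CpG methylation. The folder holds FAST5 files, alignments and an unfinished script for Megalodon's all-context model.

Finishing that script is tempting, but I need trustworthy CpG calls precisely where 6mA is dense, and that is where this model struggles. The interference occurs in the pore, so mouse DNA should be no exception. Hidden Markov model callers cope even when they ignore 6mA.

I'll therefore give the CpGs to Nanopolish, have nanoHiMe assess adenines in stretches of around 50 bp, and match them along each read. Since validation is sparse, I'll also look at bisulfite agreement within the H3K9me3 domains themselves.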